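Magnetic resonance spectroscopy is meant to identify chemicals in living tissue by their peak positions. One peak is customarily assigned to myo-inositol, a marker of glial reaction. In mouse lumbar spinal cord, it probably comes mostly from glycine, which resonates almost identically. Whenever two substances share an address, the expected occupant tends to get credit for both.

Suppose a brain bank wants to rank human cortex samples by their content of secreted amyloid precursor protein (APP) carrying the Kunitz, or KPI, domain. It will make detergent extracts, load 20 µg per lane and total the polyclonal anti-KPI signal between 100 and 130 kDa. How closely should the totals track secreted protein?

Here the address is a size range, and the totals are liable to run high. Glycine has two counterparts. One is a band near 100 kDa, possibly immature APP or its relative APLP2, which antibodies to the secreted fragments sAPPα and sAPPβ miss. The other is full-length APP, extracted by the detergent. If their shares vary among donors, the ranking could change.

The bank should add cleavage-specific anti-sAPPα in a second colour and measure only the KPI band aligned with its upper band. That excludes the first intruder, but can leave the second, so the catalogue should say "APP-KPI immunoreactivity". A ranking of secreted forms requires the upper bands from the cleavage-specific antibodies themselves.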